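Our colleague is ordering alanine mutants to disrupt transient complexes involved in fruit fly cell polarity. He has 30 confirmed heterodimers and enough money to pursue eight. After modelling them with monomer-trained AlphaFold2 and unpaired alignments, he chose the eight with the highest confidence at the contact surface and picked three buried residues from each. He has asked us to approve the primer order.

The order should wait until the poses have been scored by interface energy, since residues chosen from a wrong docking may miss the binding site entirely. His confidence filter recognises excellent models, but it is less good at telling approximately correct ones from failures. His shortlist could therefore include mistakes while omitting usable complexes.

He should put the models from all 30 pairs through FastRelax to ease clashes, using starting-coordinate constraints on backbone and side chains without ramping. InterfaceAnalyzer with REF15 will then give cross-interface energies. The eight should come from models scoring around −16 Rosetta units or lower, preferably with interface pLDDT above about 84 as well. A favourable energy with ordinary confidence remains eligible. Only then should he choose residues. Where passing models of one pair disagree, he should design mutants that distinguish them.

Experience with this scoring varies among laboratories, so he should verify its advantage and cutoff on comparable known structures before spending the money. A poor score casts doubt on the pose and leaves the binding evidence intact.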